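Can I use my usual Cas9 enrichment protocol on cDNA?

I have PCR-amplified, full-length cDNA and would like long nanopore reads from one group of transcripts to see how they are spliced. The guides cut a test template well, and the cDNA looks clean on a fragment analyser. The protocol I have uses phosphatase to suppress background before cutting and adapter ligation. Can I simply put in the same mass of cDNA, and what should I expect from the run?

You need to make the existing 3′ ends unligatable first. Otherwise, expect more than half your available pores to sit on adapter, with fewer than a tenth reading strands.

Equal mass does not mean equal numbers of ends. Use pmol of ends ≈ 3 × µg ÷ mean length in kb, and you will see that 1.5 kb cDNA has twenty times the ends of 30 kb DNA. Each keeps its hydroxyl after phosphatase. The likely result is an adapter attached by only one strand, with the motor strand loose, which takes up a pore but gives no insert. Washing will not get rid of it.

Start by mixing 2 µg cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Leave it at 37 °C for two hours, stop it at 75 °C for 20 minutes, and do a bead cleanup. This is the essential addition.

Next, use heat-labile phosphatase (37 °C, 30 minutes) and kill it (80 °C, five minutes). Make your cuts with 10 pmol of Cas9-guide complex (37 °C, 15 minutes).

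Cas9 clings to one side of each cut, so chew it off with a thermolabile protease (56 °C, 10 minutes) and inactivate that (70 °C, 15 minutes), checking your supplier's temperatures. This is worth roughly a factor of four by itself. Finish with dA-tailing, ligation and a 0.4× bead cleanup using Short Fragment Buffer.

Watch the opening half hour. Lingering adapter suggests the block was incomplete, and mostly vacant pores suggest too little target received adapters. Afterwards, verify that reads begin at the guide sites and head both ways. To measure chimeras, include foreign DNA with a target site and count the share of its reads fused to your cDNA.

Experience so far covers only abundant human repeats on R9.4.1. Newer chemistries are untested, and a small gene panel may give far lower yield and on-target rates, so try one sample first.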